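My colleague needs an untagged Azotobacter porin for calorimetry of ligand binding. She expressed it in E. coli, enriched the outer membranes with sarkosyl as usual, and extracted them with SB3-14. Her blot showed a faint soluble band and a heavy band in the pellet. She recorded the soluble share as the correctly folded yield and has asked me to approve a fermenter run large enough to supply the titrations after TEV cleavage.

Her estimate may badly understate the folded protein available. Sarkosyl exposure can prevent SB3-14 from dissolving a porin that it would extract from untreated membranes. Before booking the fermenter, she should extract total membranes with and without that exposure and blot all fractions, including the wash, at equivalent loading. How often this loss occurs is unknown, so she needs her own check. She should also include 5% Elugent and test cleavage, since SB3-14 can block TEV. The run should be sized from whichever route delivers the most cleaved, folded porin.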